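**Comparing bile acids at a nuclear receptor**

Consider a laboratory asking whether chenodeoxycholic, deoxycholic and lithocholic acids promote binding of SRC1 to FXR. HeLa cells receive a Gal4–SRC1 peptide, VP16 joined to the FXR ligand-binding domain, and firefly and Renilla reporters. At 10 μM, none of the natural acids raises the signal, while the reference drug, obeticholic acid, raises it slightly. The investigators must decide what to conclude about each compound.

No compound should be called inactive until the assay has been tried with cotransfected RXR. This partner of FXR is easily overlooked because Gal4 provides the DNA binding, yet dimerization is also coupled to ligand and coactivator binding. Without added RXR, a potent drug may produce a small SRC1 response that seems to validate the assay while weaker agonists go undetected. With PGC-1α, even the drug may appear inert.

In 96-well format, combine 50 ng UAS–firefly reporter, 1 ng Renilla plasmid and 5 ng of each hybrid per well. Compare no added RXR with a range of unfused RXRα plasmid centered on 5 ng, keeping total DNA equal. Apply vehicle, obeticholic acid or chenodeoxycholic acid at 24 hours, and measure at 48 hours. Express each firefly/Renilla ratio relative to vehicle for the same mixture, and examine the vehicle values separately.

The full panel is then run at the lowest dependable RXR dose, alongside an empty VP16 control that retains RXR. Because the requirement has been little explored beyond HeLa, other cells need their own comparison.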